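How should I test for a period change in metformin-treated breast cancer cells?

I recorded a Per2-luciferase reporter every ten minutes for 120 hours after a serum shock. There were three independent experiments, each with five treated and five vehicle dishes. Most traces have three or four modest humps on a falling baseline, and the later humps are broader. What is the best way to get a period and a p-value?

Get five periods per dish and see whether they tell the same story. When a hump broadens, its rising edge can move earlier while its falling edge moves later. With so few cycles, different estimators can then give significant effects of opposite sign. Replicates may share the distortion, so a small p-value will not expose it.

1. Remove spikes and the first 12 hours. Subtract a centered 24-hour moving average, smooth over three hours, and use hours 24 to 96 for every estimator.

2. Separately, remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a 1/frequency² background. Report the fraction passing per group, because barely rhythmic controls make a poor reference.

3. Fit y = A·exp(−kt)·cos(2πt/τ + φ) to obtain τ. Also calculate the mean spacing of peaks, of troughs, of rising mean-crossings and of falling mean-crossings. Do not merge these into one period.

4. For each dish, divide the standard deviation of the five estimates by their mean, and plot this by group. A few percent is reassuring and around a tenth is worrying, though these are not validated cutoffs.

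5. Test each estimator's group difference with 10,000 label permutations within experiments. For Bonferroni correction of your five tests, multiply each p-value by five, capping it at one.

6. Report all five differences. If the signs match, give the direction and range, even if some miss significance. If just one shows an effect, call it tentative. If significant effects conflict, write, "No consistent period change could be established, because the direction depended on the method."

That last decision matters most, since no estimator is known to be best. Evidence on how often reversals occur is thin, so check your result with another clock reporter or a longer recording. If you also report amplitude and damping, compare the fitted values with peak-to-trough heights and with 1 − (second-cycle amplitude/first-cycle amplitude).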